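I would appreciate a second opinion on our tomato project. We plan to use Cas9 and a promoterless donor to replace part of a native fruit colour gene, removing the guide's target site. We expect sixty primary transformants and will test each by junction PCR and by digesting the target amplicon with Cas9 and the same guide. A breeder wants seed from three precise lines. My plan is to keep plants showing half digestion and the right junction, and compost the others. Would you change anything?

Keep the plants whose amplicons resist digestion too. In barley with I-SceI and a homozygous artificial target sharing the donor's promoter, they are the main source of heritable targeting. Half-cut plants there usually fail, with junctions that lie elsewhere or are not inherited. Your species, nuclease and donor differ, so your half-cut plants could be sound, and their offspring will tell you.

Map the primers against all transferred DNA, and check whether the donor could recreate the junction by itself. Digest alongside untransformed tomato product that cuts completely. Give the first places to resistant plants with a correct junction, and add several half-cut ones. Oversized junctions can be real targeting, but would not meet your breeder's need for precision.

Self both groups. Screen about twelve seedlings per parent for loss of the original allele, then confirm that they yield only donor-derived product, since small Cas9 mutations also block digestion. Verify both ends by blot and long-range PCR.

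If the classes transmit equally well, half-cut plants are a reasonable choice in future. For now, grow both and send only lines verified in progeny.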